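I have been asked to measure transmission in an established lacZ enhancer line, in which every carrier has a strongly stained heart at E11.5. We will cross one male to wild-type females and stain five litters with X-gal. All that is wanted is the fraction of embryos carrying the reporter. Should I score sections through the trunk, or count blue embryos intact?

Reading stain from outside, among tightly packed organs, gives me pause, because one domain can be lost against dark tissue or merged with another. At this stage liver activity can go unseen or be taken for heart, probably because the liver is blood-coloured and lies just underneath. To claim that the liver was inactive, I would need xylene-free sections.

But could that change my count? If I overlook a blue liver, the heart still identifies the carrier. If I mistake liver stain for heart stain, it is still a carrier. Neither error moves an embryo between categories.

I will count them intact and report blue embryos over the total scored.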